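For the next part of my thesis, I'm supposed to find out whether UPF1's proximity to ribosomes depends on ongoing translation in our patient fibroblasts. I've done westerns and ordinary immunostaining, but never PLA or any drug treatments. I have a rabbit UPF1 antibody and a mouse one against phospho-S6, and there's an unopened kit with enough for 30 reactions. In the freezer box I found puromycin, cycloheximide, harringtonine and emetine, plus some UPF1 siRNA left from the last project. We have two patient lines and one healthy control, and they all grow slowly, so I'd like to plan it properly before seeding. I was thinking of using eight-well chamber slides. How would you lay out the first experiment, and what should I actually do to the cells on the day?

I'd start with a pilot on healthy cells, comparing vehicle with harringtonine, which lets elongating ribosomes run off. First, though, get a mouse antibody against total S6. Translation inhibitors can increase S6 phosphorylation, so phospho-S6 could change your signal without any change in proximity. Titrate both antibodies by ordinary immunostaining to save kit.

Use nine wells across two slides for vehicle, harringtonine, puromycin, mild cycloheximide, harsh cycloheximide, UPF1 siRNA, control siRNA and each primary alone. Seed about 5,000 to 10,000 cells per well, aiming for 60 to 70% confluence at fixation. Transfect 10 to 20 nM siRNA 48 to 72 hours beforehand, and confirm knockdown by western from a parallel dish.

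On the day, give fresh medium two hours ahead. Treat at 37°C with harringtonine at 2 µg/ml for 30 minutes, puromycin at 100 µg/ml for 15 minutes, or cycloheximide at 100 µg/ml for 15 minutes (mild) or 200 µg/ml for one hour (harsh), matching solvent and staggering additions to finish together. Puromycin releases nascent chains and disassembles polysomes, whereas cycloheximide holds ribosomes on the mRNA. Their partners don't necessarily stay, though. Mild cycloheximide can preserve an association that is lost with the harsh treatment or emetine, so don't substitute emetine. Both harsher treatments can also induce eIF2α phosphorylation, a marker of initiation arrest. UPF1 may respond differently, so blot parallel dishes for phospho- and total eIF2α, UPF1 and S6. To check run-off, give spare vehicle and harringtonine wells 10 µg/ml puromycin for the last five minutes and stain with anti-puromycin.

Rinse once quickly, fix in 4% formaldehyde for 15 minutes, permeabilise in 0.2% Triton for 10 minutes, then follow the kit. Allow about 40 µl per well, removing the chambers and outlining wells with a hydrophobic pen. Never let them dry, and add enzymes just before use.

Count cytoplasmic spots per cell area in at least 50 cells per well, using identical settings. A fall with harringtonine and puromycin suggests that proximity needs ribosomes loaded on mRNA. A fall with harsh cycloheximide too suggests it needs active translation, even if the mild well is unchanged. If the mild treatment raises phospho-eIF2α, shorten it or lower the dose.

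If knockdown clearly reduces the signal, spend 18 reactions on three lines, vehicle versus harringtonine, on three separate days at similar passages. That leaves three for negative controls, one per day.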